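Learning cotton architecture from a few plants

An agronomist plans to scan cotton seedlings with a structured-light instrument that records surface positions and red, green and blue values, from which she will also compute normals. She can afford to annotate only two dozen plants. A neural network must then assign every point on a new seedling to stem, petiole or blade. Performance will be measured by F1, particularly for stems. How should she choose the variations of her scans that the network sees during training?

Include at least one level of coordinate jitter far larger than the instrument's error, and judge it by validation score. Jitter is random displacement of training points. It is tempting to allow only as much as leaves a convincing plant, but appearance is an unsafe guide to what a network learns from.

When a two-level PointNet++ is trained on a few young tomato plants with normals and 45 colour channels, jitter of up to 1% of height has almost no effect. Jitter of 4-11% increases stem and leaf stalk F1 by about 0.15 over no augmentation, although most organs lose their recognisable shape by 5%. Whether this carries over to cotton scanned in three-channel colour is unsettled, so the agronomist should treat heavy jitter as a candidate without budgeting for the same gain.

First, she assigns whole plants to training, validation and test sets. She centres each cloud and scales it uniformly so that its lowest point has height 0 and its highest has height 1.

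Second, she replaces each coordinate x of each training point with x + σz, where z is an independent draw from a standard normal distribution. Labels stay with their points, and evaluation clouds receive no noise.

Third, she trains at σ = 0, 0.01 and 0.08, using several random seeds for each. Her usual point resampling and early stopping stay switched on, because the useful question is whether jitter improves the pipeline she would otherwise run.

Finally, she compares mean validation stem F1 with the spread between seeds. A lead for 0.08 larger than that spread calls for a finer search nearby, followed by confirmation on the untouched test plants. Without such a lead, she tries 0.02-0.04, and settles for light jitter only when that also fails. Her first batch of jobs should therefore contain 0.08 alongside 0 and 0.01, however little those clouds resemble cotton.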